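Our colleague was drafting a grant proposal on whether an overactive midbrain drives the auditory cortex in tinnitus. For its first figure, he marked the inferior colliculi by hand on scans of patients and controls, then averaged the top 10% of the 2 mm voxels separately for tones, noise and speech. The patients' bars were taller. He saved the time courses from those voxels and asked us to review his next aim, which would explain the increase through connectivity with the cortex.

Each bar rests on a handful of voxels inside a border drawn by hand. An atlas colliculus at 2 mm has around 30 voxels, leaving three after selection, and a roomier border can supply quite different winners. That can affect patients more than controls. The increase he hopes to explain might therefore be absent with a shared template and one voxel set.

We recommend that he name a primary analysis, have the borders redrawn by someone unaware of group, and add an atlas mask. The outline deserves the most attention, as it seems to have the greatest effect.

Within both masks, he should retain the top 10% by each stimulus's t-statistic and, separately, by an omnibus F-test of all stimuli against baseline. Connectivity must use the fixed F-selected set, since his saved time courses may represent different tissue for tones and speech. A whole-mask mean, or selection from independent runs, will add protection against selection bias.

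Every version should be expressed as percent signal change, which is 100 × mean condition coefficient / mean baseline signal of the same voxels. He should list group means, differences and confidence intervals, changing one choice at a time while preserving the sample and model. Next he should subtract each person's atlas value from the manual value and compare the remainders between groups. Merely losing significance would not show that the method treats the groups differently. If the estimates conflict, he should examine mask size, registration quality and temporal signal-to-noise by group, and see whether the chosen voxels are actually collicular.

The proposal can build on the increase if its sign and rough size hold under both outlines, although poor sound tolerance could still explain it. If they do not hold, he should describe it as method-dependent. The basis for this caution is narrow, and disagreement would prove neither the atlas correct nor the increase false. For now, the figure is provisional.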